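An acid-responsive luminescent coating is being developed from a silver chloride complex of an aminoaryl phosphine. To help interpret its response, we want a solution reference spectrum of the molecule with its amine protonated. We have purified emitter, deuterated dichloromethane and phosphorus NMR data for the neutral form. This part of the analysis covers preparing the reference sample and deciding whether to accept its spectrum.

Phosphorus signals split when bound silver stays attached long enough for coupling to register. Triflic acid can destroy that bond even cold, yielding AgCl and phosphonium. We will therefore add one equivalent of HCl over dry ice, which should retain silver as an anionic dichloride.

Acquisition will begin at −70 °C, rising through −60 to at most −50 °C if splitting is unresolved. Acceptance requires an N–H signal and a new proton-decoupled phosphorus doublet. With only one ligand as precedent, we will monitor decomposition and label the reference a probable zwitterion, which may differ from the coating's protonated form.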